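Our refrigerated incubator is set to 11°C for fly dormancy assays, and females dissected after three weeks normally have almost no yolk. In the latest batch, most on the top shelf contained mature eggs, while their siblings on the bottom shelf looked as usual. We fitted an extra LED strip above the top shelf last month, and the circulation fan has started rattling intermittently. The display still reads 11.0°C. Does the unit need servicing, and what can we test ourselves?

Yes, have the fan serviced, though the LED strip is probably contributing too. Most likely the top shelf is running warm, with the strip adding heat that the fan no longer mixes away. A couple of degrees can release dormancy, and the display only reports the temperature at its own sensor.

Put a logger probe in a water-filled vial on each shelf, where the flies sit, after checking that the probes agree. Record for 48 hours with the strip running normally, then 48 hours with it unplugged. Warming that follows the lights and disappears without the strip implicates the LEDs. A gradient that persists, or spikes when the fan rattles, points to circulation. A tissue strip by the outlet will show whether airflow stops. With the power off, also look for ice, a loose guard or trays blocking the vents.

If temperatures match, check that the strip really switches off at night, since it may be bypassing the timer. Extra light is the less likely cause, but you can test it with foil-wrapped and unwrapped sibling vials on the top shelf.

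Remove the strip if you can, or dim it and move its power supply outside. Until the shelves agree within about 0.5°C through a full light cycle, use the bottom one with a logger, and exclude this batch's top shelf data.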